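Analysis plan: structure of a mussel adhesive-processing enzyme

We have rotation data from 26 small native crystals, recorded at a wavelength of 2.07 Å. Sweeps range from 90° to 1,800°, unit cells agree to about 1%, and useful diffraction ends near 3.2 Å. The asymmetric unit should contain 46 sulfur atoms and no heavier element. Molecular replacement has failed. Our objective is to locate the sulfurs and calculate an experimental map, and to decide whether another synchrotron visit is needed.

The primary analysis will merge all 26 data sets in phenix.scale_and_merge before any crystal is rejected or more time is requested. Sulfur Bijvoet differences are around 1%, so errors left by conventional scaling can conceal them however often reflections are measured. This program scales locally in reciprocal space and weights data sets to preserve those differences, which can determine whether the sites are found.

1. We will supply consistently indexed, unmerged intensities, with Friedel mates separate.
2. We will lower minimum_datafile_fraction from 0.30 to below our smallest-to-largest ratio of observation counts. That ratio should be near 0.05, so we will start at 0.04 to retain the short sweeps.
3. A zero or slightly negative anomalous correlation in an individual data set will not be grounds for exclusion.
4. BLEND will define unit-cell clusters, but Phenix will merge them, since BLEND synthesis calls AIMLESS. We will compare them with the full merge in phenix.anomalous_signal and SHELXC, and keep everything unless a subset is clearly better or a crystal is truly non-isomorphous.
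5. Our rough targets are an overall half-set anomalous correlation of 0.6 or more, multiplicity in the hundreds with mates separate, and overall I/σ well above 100. If the signal is still weak, we will request time for long, low-dose sweeps from good crystals.
6. The Phenix intensities will go to SHELXC. We will cut initially where d″/σ, the mean |ΔF|/σ(ΔF), drops to 1.3–1.4, even if that is near the diffraction limit, and run up to 10,000 SHELXD trials.
7. We will accept a substructure only if it belongs to a detached high-scoring group on the CCall against CCweak plot and is confirmed by density modification.

Support for this procedure is limited to one protein with little radiation damage. We will therefore treat the targets as guides and run AIMLESS and XSCALE merges alongside it.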